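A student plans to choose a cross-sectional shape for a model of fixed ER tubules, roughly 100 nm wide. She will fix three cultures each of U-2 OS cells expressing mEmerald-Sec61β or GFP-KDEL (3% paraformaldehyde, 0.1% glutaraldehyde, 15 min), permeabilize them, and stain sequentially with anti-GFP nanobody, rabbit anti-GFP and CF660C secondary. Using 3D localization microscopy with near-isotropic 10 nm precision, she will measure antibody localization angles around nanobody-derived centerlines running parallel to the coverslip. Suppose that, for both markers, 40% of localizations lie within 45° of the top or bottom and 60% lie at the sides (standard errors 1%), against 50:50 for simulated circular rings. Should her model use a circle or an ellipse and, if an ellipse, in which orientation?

Her top and bottom sectors together cover the same angle as the sides, so an evenly labelled circle gives 50:50 whether the label sits on the membrane or fills the lumen. Widening the tubule parallel to the coverslip moves both membrane and lumen into the side sectors, which is the direction of her excess.

I would consider whether antibodies simply reach the sides more easily. That would require about a third less labelling above and below. However, Sec61β presents its tag to the cytosol, while GFP-KDEL is luminal. Access or protein sorting is unlikely to bias both equally in permeabilized cells, whereas a shared shape readily affects both.

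The other candidate is optical distortion. Near-isotropic 10 nm precision is far too small against a 50 nm radius to create this imbalance, and any extra axial blur would favour the top and bottom. A calibration error would have to compress z by roughly a quarter, which is large for a calibrated instrument. The usual uncorrected oil-to-water mismatch stretches z instead.

She should use an ellipse with its long axis parallel to the coverslip and perpendicular to the tubule's length, and its short axis along z. A rough starting width-to-height ratio is 1.4, from treating the distribution as a flattened circle, although uniform labelling along the perimeter would imply nearer 1.7. She can refine it by simulating membrane and luminal labels with the antibody offset included. That shape applies to the fixed tubules she intends to model.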